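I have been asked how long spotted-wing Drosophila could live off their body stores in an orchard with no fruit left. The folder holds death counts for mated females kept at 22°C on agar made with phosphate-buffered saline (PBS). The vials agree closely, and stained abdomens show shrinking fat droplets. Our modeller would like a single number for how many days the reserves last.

Counts like these arise when flies lose their food and their trace metals together while drinking mostly sodium chloride. In D. melanogaster, that can bring death days before reserves require it. Neither agreeing vials nor shrinking droplets rules this out.

I need the mineral base of the holidic (chemically defined) diet. Per litre, I will autoclave 20 g agar in 850 mL water, cool it to 60°C, and add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Before topping up, I will add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O from separate stocks, checking these amounts against the standard formula.

The evidence is thin and concerns another species, so I will run PBS agar, water agar and pH-matched mineral agar without acetic acid alongside. If that last medium outlasts PBS, our number was too low. I will also measure triglyceride and glycogen near death before calling the stores empty.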